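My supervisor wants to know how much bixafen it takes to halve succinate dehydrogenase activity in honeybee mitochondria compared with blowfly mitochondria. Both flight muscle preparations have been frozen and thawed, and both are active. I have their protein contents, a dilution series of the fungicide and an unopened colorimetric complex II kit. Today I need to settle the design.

I must keep added quinone out of the reaction. Kits generally supply one, and it competes with bixafen, understating potency. Instead, I will follow succinate-driven cytochrome c reduction at 550 nm, which runs on endogenous quinone, with cyanide preventing reoxidation. I will match the insects' preparations by uninhibited enzyme activity, since loading affects IC50. Bixafen can also inhibit complex III, so each insect gets a second titration using glycerol-3-phosphate, which bypasses succinate dehydrogenase and needs no added quinone either. If that IC50 is far higher, I can credit succinate dehydrogenase. If it is close, both complexes may contribute.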